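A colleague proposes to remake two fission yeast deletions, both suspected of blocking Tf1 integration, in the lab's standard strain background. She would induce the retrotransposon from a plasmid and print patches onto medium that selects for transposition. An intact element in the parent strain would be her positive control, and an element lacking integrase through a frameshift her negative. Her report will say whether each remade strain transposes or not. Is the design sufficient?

Yes. The choice of integrase control matters when recombination of the element's DNA copy is used to decide which step a host mutation blocks. For plasmid-expressed Tf1 in fission yeast, a frameshift retains about half of that recombination and catalytically dead integrase about two-thirds, so the frameshift sets a lower bar.

Her report, however, asks only whether transposition occurs. Both kinds of mutation disrupt integration, and the frameshift shows the background growth she needs for comparison. She should run the patches with the controls she has chosen.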